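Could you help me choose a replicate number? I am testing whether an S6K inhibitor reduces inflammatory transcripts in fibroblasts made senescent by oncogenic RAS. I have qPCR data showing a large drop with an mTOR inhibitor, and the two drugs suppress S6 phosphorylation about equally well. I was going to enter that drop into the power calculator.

Your only link between the two drugs is phospho-S6, which does not predict the cytokine response. In RAS senescence, single S6K knockdowns lower cytokines while largely sparing that marker, whereas LY2584702 suppresses it with little effect on IL1A or IL1B.

Provisionally assume a 20% decrease, or 0.32 cycles, and allow for none. The evidence rests on one compound and model, so pilot yours by splitting inductions between drug and vehicle. With s as the standard deviation of paired ΔCt differences, about 9.5(s/0.32)² + 3 pairs gives 80% power at two-sided α = 0.025.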